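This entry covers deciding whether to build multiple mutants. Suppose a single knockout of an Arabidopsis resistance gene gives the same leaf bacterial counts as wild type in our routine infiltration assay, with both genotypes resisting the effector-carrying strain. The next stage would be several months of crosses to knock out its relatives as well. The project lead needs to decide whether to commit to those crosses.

1. Question the null result, because backups can be conditional. Col-0 without RPS4 resists DC3000(avrRps4) at 22°C, partly through SNC1, but is fully susceptible at 24°C.
2. Test your own gene, since labs disagree and the effect is unproven for other receptors. Try growing and infecting plants at your usual temperature and a warmer one where wild type still resists.
3. Include empty-vector bacteria, because protection is the fall in log count relative to them.
4. Postpone crossing until then. If warming exposes a defect, study the single mutant there and report both results.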